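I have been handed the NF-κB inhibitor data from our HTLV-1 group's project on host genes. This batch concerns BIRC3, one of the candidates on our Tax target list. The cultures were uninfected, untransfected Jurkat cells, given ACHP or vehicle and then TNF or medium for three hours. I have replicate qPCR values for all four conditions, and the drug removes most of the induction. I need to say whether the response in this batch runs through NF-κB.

Tax protein can depend on NF-κB for its stability in T cells, so drugs, dominant-negative IκBα and NF-κB-defective mutants may all lower it despite steady mRNA. Reports conflict, and in any Tax experiment I would check by blotting, then compare at matched protein levels.

These cells contain no Tax, though. The inducer is TNF, supplied at a fixed dose. I will calculate each fold change against its own unstimulated control, take (ACHP fold − 1) / (vehicle fold − 1) as the fraction remaining, and report support for NF-κB dependence of the TNF response.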